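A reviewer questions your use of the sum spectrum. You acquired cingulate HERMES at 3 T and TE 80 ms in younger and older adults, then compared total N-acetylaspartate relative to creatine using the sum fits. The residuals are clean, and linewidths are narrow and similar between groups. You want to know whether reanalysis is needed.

Keep the analysis. The concern applies to glutamate plus glutamine, whose weakened long-TE signal tends to vary more between adults in the sum than in the GABA difference spectrum and can follow linewidth. Neither estimate reliably ranks people like short-TE PRESS, whatever the scaling. That evidence is mixed, so check locally if you add that outcome. Your outcome is total N-acetylaspartate, which, like creatine, gives a strong singlet at 80 ms and is routinely fitted from the sum. Reply with representative fits and your usual quality metrics.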